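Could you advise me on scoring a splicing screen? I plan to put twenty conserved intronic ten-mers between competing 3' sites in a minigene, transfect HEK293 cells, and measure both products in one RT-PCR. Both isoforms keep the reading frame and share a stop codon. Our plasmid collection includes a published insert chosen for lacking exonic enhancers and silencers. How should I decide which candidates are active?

Most people would worry about nonsense-mediated decay removing one product, but neither isoform gains a premature stop. I would think harder about your zero, because the handiest reference was cleared of only one kind of activity. Any other activity it shares with the treatment disappears in the subtraction. In rats, injected vancomycin serves as a gut-sparing control for oral dosing, yet lowers microbial metabolites too, possibly by reaching the intestine in bile.

Your stored insert could be similarly misleading. Conserved intronic elements in this position usually suppress the intron-proximal site, and if the control does too, you would discard real hits.

An insert free of exonic motifs can still hold an intronic one, so matching it doesn't show inactivity. Screen every control, junctions included, against conserved intronic motifs as well. Then run six to nine unrelated ten-base controls in triplicate, because some shift splicing with no recognised motif. Reclassify and report those with both a motif and the predicted shift, and test each candidate's distal fraction against the average of the remainder.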